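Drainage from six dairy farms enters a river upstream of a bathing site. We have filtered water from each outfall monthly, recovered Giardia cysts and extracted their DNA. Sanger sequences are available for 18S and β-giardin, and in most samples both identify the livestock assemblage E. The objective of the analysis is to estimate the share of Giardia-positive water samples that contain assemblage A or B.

Samples with E at both loci will enter the analysis as undetermined. Drainage pools cysts from many animals, and a PCR can return a clean sequence of whichever assemblage it favours. Because 18S and β-giardin can both overlook B, their agreement does not exclude it.

All extracts will additionally undergo glutamate dehydrogenase sequencing and PCRs specific for A and B. Knowledge of these biases is limited and may not transfer from pet faeces to water, so we will first challenge each assay with known mixtures in Giardia-free drainage extract.

Each sample will be credited with every assemblage reliably found by any assay, with unexpected results repeated. A or B anywhere will make it positive. It will become "none detected" only if assays shown to reveal both in mixtures have worked on it and found neither. Failed reactions will leave it undetermined.

We will divide the samples containing A or B by all Giardia-positive samples and present this as a lower bound, with the undetermined count alongside. No correction factor will be applied, and detection will not be taken as proof that bathers were infected.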